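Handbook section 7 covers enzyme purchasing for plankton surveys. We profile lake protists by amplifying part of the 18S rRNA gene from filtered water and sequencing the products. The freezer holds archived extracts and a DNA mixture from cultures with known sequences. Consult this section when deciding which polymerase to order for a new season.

Polymerase fidelity does not predict how often unfinished strands prime on related templates and form chimeras.

1. Amplify the known mixture with each candidate at routine and reduced cycle numbers, because chimeras accumulate with cycling.
2. Calculate the percentage of reads at least three bases closer to a possible two-parent hybrid than to any reference, because routine callers undercount chimeras.
3. Favour a low percentage, given adequate yield and denoised accuracy, because denoising repairs most base errors while many chimeras persist.
4. Retest for each new marker or formulation, because rankings may change.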